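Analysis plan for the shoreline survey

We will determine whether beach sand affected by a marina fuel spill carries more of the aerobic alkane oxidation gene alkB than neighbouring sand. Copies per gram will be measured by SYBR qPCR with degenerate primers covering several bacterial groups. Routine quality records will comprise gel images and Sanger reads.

Counts will be considered potentially inflated, because unrelated amplicons fluoresce too and can escape both routine checks. Unoiled sand from the same beach will define background. We will deep-sequence high, low and background products and classify reads against a general database and verified alkB references. As a sensitivity analysis, each count will be multiplied by its target read fraction, with and without unresolved reads counted as target. Enrichment will be claimed only if it persists both ways. Low fractions or lost differences will trigger primer redesign and repeat measurement.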